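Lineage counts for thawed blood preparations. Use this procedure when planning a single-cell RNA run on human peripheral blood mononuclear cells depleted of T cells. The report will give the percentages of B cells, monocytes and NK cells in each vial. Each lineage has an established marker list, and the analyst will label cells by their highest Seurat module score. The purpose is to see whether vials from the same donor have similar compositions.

1. **Score the three lineage lists with ordinary AddModuleScore.** Use one quality-filtered, log-normalized object containing every vial, so that all cells share the same control genes. Standard scoring works well for B cells, monocytes and NK cells because they are distinct types with very different marker expression.

2. **Confirm that the request stops at lineages.** Taking the top score becomes unreliable among related states, such as naive, intermediate and memory B cells. In blood, loosely matched controls in the highest expression bin give each list an offset, which can let one state win everywhere. Such work calls for Adjusted Neighborhood Scoring, which fits controls to each marker's mean expression. This report has no such subdivisions, so no change of method is needed.

3. **Give each cell the label of its largest score.** A monocyte expresses monocyte markers far more strongly than B or NK markers, and that gap is large enough to outweigh the offsets between lists.

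4. **Inspect familiar genes in each labeled group.** Look for MS4A1 and CD79A in B cells, LYZ and CST3 in monocytes, and NKG7 and GNLY in NK cells. This catches everyday mistakes, including swapped score columns and mismatched gene names.

5. **Set aside doublets and unrelated cells.** A highest-score rule always returns an answer, even for platelets or leftover T cells. Review clusters that express two lineage programs, none of them, or clear CD3 genes, and record how many cells you exclude.

6. **Calculate percentages for each vial.** Divide each lineage count by the number of retained cells, and give the counts as well, because small samples yield noisier percentages. Record the marker lists and random seed so the run can be repeated.

7. **Compare vials within each donor.** The usual labels are adequate for this question, so issue the report using the standard Seurat scores.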